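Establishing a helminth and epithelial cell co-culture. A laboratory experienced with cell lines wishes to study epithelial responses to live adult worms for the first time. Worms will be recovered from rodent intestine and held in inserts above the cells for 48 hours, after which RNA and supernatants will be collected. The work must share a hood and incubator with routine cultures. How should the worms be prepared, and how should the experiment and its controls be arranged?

The main risk is gut bacteria and fungi arriving with the worms, so clean and quarantine them before they meet the cells. This includes mycoplasma, which can survive routine antibiotics, cross inserts and spread to your other cultures. I would start with a small pilot, using these amounts for a nematode such as Heligmosomoides.

To prepare the worms:

- Dissect away from the culture room. Let worms migrate out of the opened intestine through gauze into saline at 37 °C for one to two hours.
- Wash six to ten times by settling in warm sterile saline with 10 µg/mL ciprofloxacin against mycoplasma, then soak for 20 to 30 minutes in medium with 1 mg/mL gentamicin and rinse well.
- Hold overnight with 100 U/mL penicillin, 100 µg/mL streptomycin, 50 µg/mL gentamicin and 5 µg/mL ciprofloxacin, continuing the ciprofloxacin through co-culture. Add 0.25 µg/mL amphotericin B if yeasts appear.
- Plate an antibiotic-free rinse on blood agar, since clear medium can hide suppressed bacteria. Plates and endotoxin assays miss mycoplasma, so require a negative PCR on the holding medium before ending quarantine. Use only active, intact worms.

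Try 5, 10 and 20 worms per 0.4 µm insert over confluent cells in 12-well plates, with about 0.5 mL above and 1.5 mL below. Use the cells' medium, checking motility, pH, glucose and cell viability at 24 and 48 hours. If it yellows, reduce the worm number. Your system may not need or tolerate ciprofloxacin, so compare mycoplasma status, motility and cell responses with and without it in quarantine.

Keep medium and antibiotics identical across these controls:

- Empty inserts give the baseline.
- Final worm rinse reveals carried-over microbial products.
- Heat-killed, rewashed worms test whether live worms are needed.
- Worms without cells reveal supernatant assay background.
- A known stimulus, such as IL-1β, confirms responsiveness, while LPS matched to measured endotoxin tests that explanation.

Run triplicate wells with at least three independent worm batches, treating batch as the replicate. At harvest, remove the inserts, check for larvae or microbes below, and lyse cells directly for RNA. Spin supernatants, plate a sample, and freeze aliquots at -80 °C.

Handle worms last in the day with dedicated reagents, disinfect afterwards, and keep plates in a vented box on the bottom shelf. Test for mycoplasma daily in co-cultures and periodically in routine lines, and agree waste handling with your safety officer, because eggs can survive routine disinfectants.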